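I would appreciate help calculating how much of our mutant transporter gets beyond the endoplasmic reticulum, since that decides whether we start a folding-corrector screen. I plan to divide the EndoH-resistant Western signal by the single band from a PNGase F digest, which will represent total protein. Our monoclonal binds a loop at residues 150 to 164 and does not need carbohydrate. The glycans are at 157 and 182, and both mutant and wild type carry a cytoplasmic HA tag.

Calculate the fraction within the EndoH lane, using the HA blot: resistant signal divided by the sum of resistant and sensitive signals.

Your proposed denominator could be close to zero with plenty of transporter present. PNGase F changes glycosylated asparagine 157 into aspartate in the middle of the epitope, and an antibody can fail after digestion even when it needs neither the sugar nor that residue as a contact. Partial failure would be especially misleading, since it could make a retained mutant appear to traffic well and persuade you to cancel the screen. EndoH leaves the asparagine in place, so it is less of a concern.

Prepare equal mock, EndoH and PNGase F aliquots of both lysates. Stain for total protein to check loading and transfer, then probe duplicate blots for HA and the loop, keeping exposures linear. Use the HA band after PNGase F to locate the backbone, close to which the EndoH-sensitive form will run. Then compare the mutant's fraction with that of wild type.

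Loss of binding is a risk supported by little direct evidence, and your duplicates will settle it. If HA persists while the loop signal fades, the loop antibody cannot measure total protein in that digest.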